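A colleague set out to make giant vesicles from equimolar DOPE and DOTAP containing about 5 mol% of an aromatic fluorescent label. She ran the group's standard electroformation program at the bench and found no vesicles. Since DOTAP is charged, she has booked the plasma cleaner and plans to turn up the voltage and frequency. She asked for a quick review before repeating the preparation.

Those changes alone are unlikely to produce usable vesicles. She should also hold the chamber at 3 ± 1 °C for three hours of swelling. At this loading, the label is a structural ingredient that promotes nonlamellar connections from roughly room temperature upward, probably preventing the layers from peeling apart. The complete mixture must be lamellar as well as fluid, and it is lamellar in the cold. She can keep the plasma step and tune the amplitude in chilled runs. The mechanism is inferred, but an otherwise identical uncooled chamber would let her check the benefit.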